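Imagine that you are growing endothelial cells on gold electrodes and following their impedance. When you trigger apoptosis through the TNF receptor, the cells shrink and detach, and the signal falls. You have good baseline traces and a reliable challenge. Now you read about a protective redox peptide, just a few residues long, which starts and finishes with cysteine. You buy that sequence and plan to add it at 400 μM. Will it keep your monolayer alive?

You cannot answer until you know what is on the ends of the molecule. Put the synthesis certificate beside the published methods. Ac- and -NH2 tell you it is capped. H- and -OH tell you it is free, which is what suppliers make unless asked otherwise. Authors often leave caps out of their shorthand, yet a peptide like this can protect with them and severely injure cells without them. If yours is free, predict a falling trace from peptide alone and hardly any rescue. The electrodes cannot tell you which reagent did the killing.

Your first move, then, is to buy peptide and controls acetylated and amidated.

Next, reduce the capped peptide for thirty minutes at 37°C. You need at least one dithiothreitol for each disulfide, and you confirm the amount with Ellman's reagent, remembering that dithiothreitol reacts too. Whatever reductant reaches the cells must also reach the controls.

Now ask what the peptide does unchallenged. Cover about 10 to 600 μM, with both forms if you have them, keeping medium, density and duration as planned. Impedance also reflects cell shape, so measure ATP in matching wells. Subtract the blank from the treated reading, divide by untreated minus blank, and multiply by 100. Proceed only at around 90% or above.

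I should admit that the toxicity has little published support, which is why you measure it. Peroxide from thiol oxidation is one possible cause, and adding catalase tests it. The warning is not established for rings, whole proteins or peptides with only internal cysteines.

Finally, deliver peptide and challenge at the same moment. Include the serine-substituted analog to ask whether thiols matter, without treating it as a safety control. Check membrane integrity as well as ATP, because sealed but depleted cells may just be dying slowly. And when you change models, find the dose again.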